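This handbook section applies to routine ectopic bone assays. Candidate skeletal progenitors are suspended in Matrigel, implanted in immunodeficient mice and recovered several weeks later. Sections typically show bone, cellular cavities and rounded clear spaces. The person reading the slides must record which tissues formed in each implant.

1. Freeze part of every implant, because paraffin processing strips out lipid.
2. Stain for perilipin and apply Oil Red O to cryosections, because gel can still mimic fat after two months.
3. Process known fat identically, so that negatives are meaningful.
4. Record adipocytes only where perilipin rims and lipid staining agree, since shape proves nothing. Record double negatives as probable residual matrix.
5. Confirm sinusoids, megakaryocytes and mixed blood precursors against native marrow before writing "marrow-like," because inflammatory cells also fill cavities.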